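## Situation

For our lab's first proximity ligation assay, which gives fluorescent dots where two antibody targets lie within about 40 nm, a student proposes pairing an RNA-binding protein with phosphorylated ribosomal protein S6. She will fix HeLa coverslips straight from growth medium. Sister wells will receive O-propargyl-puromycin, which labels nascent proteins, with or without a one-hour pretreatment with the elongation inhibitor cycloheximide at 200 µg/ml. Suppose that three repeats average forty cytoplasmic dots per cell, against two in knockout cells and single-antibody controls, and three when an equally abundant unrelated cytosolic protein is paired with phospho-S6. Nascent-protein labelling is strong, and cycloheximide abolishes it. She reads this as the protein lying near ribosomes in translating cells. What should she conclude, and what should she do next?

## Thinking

The most serious alternative is simple crowding. A HeLa cell holds several million ribosomes in roughly two thousand cubic micrometres, so a sphere of 40 nm radius contains about half a ribosome on average. Any cytosolic protein will therefore often lie near one by chance, although only some ribosomes carry phospho-S6 and very few neighbouring pairs yield a dot. The equally abundant unrelated protein measures that chance contribution, and it gives three dots against forty. Its antibody could be less efficient, but it would have to be more than ten times worse to explain the gap, and nothing stated suggests that.

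Antibody artefacts fare no better. A cross-reacting antibody against the RNA-binding protein would still give dots in knockout cells, and probes ligating without both primaries would give dots in the single-antibody controls. Both sit at two, or five percent of the signal. Saturation is also an unlikely problem, since forty spots of about a square micrometre each cover little of a spread cell, and any merging would shrink the difference.

The cells might have stopped translating during handling, since starvation and stress can suppress initiation within minutes. However, they are fixed straight from growth medium, and sister wells label strongly. Cycloheximide at 200 µg/ml is about 0.7 mM, ample to stop elongation, so the loss of labelling shows that the label reports protein synthesis. The drug does hold ribosomes on messenger RNA and can raise S6 phosphorylation, which would confuse a test of whether the dots depend on translation. Here it serves only to validate the label, and the proximity coverslips never receive it.

What remains is the wording. Phospho-S6 marks small subunits whether or not they are elongating, so the dots cannot establish direct binding or contact with actively translating ribosomes. Her reading claims neither.

She can conclude with good confidence that the protein lies near ribosomes, as marked by phospho-S6, in cells that are translating. She should run the experiment as designed and, given these results, report that conclusion without further controls.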